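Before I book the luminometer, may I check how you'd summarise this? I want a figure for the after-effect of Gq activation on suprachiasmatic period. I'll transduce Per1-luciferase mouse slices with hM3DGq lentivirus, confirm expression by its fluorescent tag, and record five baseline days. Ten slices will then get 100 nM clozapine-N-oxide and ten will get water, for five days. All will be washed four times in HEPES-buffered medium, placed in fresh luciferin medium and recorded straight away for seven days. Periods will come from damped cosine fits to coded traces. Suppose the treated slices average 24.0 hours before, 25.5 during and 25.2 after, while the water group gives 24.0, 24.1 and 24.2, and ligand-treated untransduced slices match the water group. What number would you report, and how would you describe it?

I'd start with each group's change from its own baseline. After washing, the treated slices are 1.2 hours longer than they began, and the water slices are 0.2 hours longer. That 0.2 covers time in culture, washing and fresh medium, which leaves 1.0 hour for the treatment. The same calculation during exposure gives 1.5 minus 0.1, or 1.4 hours. Since ligand-treated untransduced slices match the water group, the effect depends on the receptor.

Before calling it an after-effect, I'd ask whether enough CNO could stay behind to keep driving that receptor. To sustain most of the response for a week, you'd probably need at least nanomolar concentrations. But CNO is water-soluble and binds reversibly, and a thin slice holds roughly a microlitre or less. Even if the tissue kept its full 100 nM through all four washes, equilibrating with about a millilitre of fresh medium would bring that to roughly 0.1 nM. The washes will take it much lower, leaving plenty of margin for some tissue binding, so residual ligand isn't a credible explanation.

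For the analysis, I'd calculate the after-minus-before difference for each slice and compare those differences between the two groups of ten. That also gives you the 95% confidence interval, which I can't get from the means alone. Comparing 1.0 with 1.4, about 70% of the lengthening remains, averaged over the week you record.

I'd report an after-effect of **about 1.0 hour** and describe it this way: "Gq activation produced a lengthening of circadian period that persisted after ligand removal. Relative to baseline and vehicle controls, period increased by 1.4 hours during treatment and by 1.0 hour over the seven days after washout."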